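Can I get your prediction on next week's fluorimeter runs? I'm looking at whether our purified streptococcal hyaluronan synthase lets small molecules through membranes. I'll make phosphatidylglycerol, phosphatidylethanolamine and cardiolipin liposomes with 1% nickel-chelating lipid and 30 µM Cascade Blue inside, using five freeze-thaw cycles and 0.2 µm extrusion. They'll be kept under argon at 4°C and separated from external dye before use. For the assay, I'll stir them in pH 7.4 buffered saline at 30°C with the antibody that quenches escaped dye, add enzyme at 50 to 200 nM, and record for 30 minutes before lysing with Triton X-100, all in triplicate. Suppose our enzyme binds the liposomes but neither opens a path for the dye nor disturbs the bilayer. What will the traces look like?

Your signal comes from dye that the antibody can't reach. The antibody is far too large to cross an intact bilayer, so fluorescence falls when Cascade Blue gets out or the vesicles break. At 30 µM inside, the dye isn't appreciably self-quenched, so there is no dequenching rise to allow for.

With the enzyme ruled out as a route, the remaining question is whether dye would escape on its own during half an hour at 30°C. That would need either a dye that crosses lipid reasonably well or an unstable membrane. Cascade Blue carries three sulfonate groups that stay charged at pH 7.4, making passage through the hydrocarbon core extremely slow. Your lipids are a conventional bacterial-type mixture that forms sealed bilayers in buffered saline, and cold storage under argon limits oxidation. You also remove external dye before use, and any remaining trace will be quenched when the antibody goes in, before the enzyme. I'd expect unaided leakage of a few percent at most over the run, as a rough estimate, and it would be the same at every enzyme concentration. That is too little to resemble real efflux.

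Binding itself shouldn't change the signal either. Protein attached to the outer surface, whether through the nickel lipid or otherwise, is separated from the dye by an intact membrane. Adding it will just dilute the sample slightly, in proportion to the volume added.

So you should see a steady baseline, a small step at the addition, and then an essentially flat line for 30 minutes. The traces from 50 to 200 nM should overlap once corrected for dilution, and should look like liposomes given buffer alone. When you add Triton, the antibody will reach all the dye, and fluorescence will drop abruptly to the same low, quenched level in every run.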